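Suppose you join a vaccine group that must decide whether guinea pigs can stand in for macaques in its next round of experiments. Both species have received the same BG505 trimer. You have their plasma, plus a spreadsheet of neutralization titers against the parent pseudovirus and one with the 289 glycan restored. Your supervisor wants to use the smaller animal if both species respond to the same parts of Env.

Your recommendation can only be as good as your epitope labels. It is tempting to write "glycan hole" wherever the titer drops. But the mutation restoring that glycan, P291S, also shuts out antibodies to C3/V4 next door. Two animals can look identical in your spreadsheet while targeting different places. The evidence for this is small, so nobody can promise how often it happens. You have to check.

Thaw the plasma and run three separate knock-ins, at 241, 289 and 465. Alongside them, test removals of glycans 339, 363 and 392 and changes at 357–360 and 396. Divide each ID50 by the parent's, and circle anything below one half.

Now read across each row. Is 241 circled, with the C3/V4 columns mostly clear? That supports the hole, provided footprinting rules out fusion-peptide antibodies. Circles at 357–360 or 396 say only "C3-region." Add 339/392, with 241 clear, and you favor guinea pig-type C3/V4. Add 465 instead, with 241 and 289 clear, and you favor C3/465, though 465 is an unproven discriminator. A lone 289 circle settles nothing. Compare your species on those patterns.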